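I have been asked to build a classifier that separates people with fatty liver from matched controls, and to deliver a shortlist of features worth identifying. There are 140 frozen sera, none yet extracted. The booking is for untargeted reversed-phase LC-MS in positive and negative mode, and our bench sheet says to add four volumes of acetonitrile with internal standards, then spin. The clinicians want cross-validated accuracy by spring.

My shortlist will depend on the extraction, so I must settle that first. Acetonitrile alone can leave signals weak and erratic, possibly because protein-bound metabolites sink with the pellet. Standards added in the solvent could miss that loss, and no model can restore it.

I want the serum at 1% formic acid before it meets solvent. Less falls short, and acid in the finished extract recovers nothing. Acid volume is sample volume divided by (stock percentage − 1), so 45 µL needs 5 µL of 10% aqueous stock. I will vortex for 30 seconds, hold briefly and uniformly on ice, mix in 200 µL of cold acetonitrile, chill and spin. Blanks and pools get the same.

The evidence comes from one laboratory, so I will first extract five pool aliquots each way. I will switch if intensity rises, more features have coefficients of variation below 30% and 5%, and priority analytes survive. Both polarities should strengthen, with precision improving mainly in positive mode.

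Better accuracy is possible but not assured. Top-ranked features can change with extraction, so all 140 sera get one procedure.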